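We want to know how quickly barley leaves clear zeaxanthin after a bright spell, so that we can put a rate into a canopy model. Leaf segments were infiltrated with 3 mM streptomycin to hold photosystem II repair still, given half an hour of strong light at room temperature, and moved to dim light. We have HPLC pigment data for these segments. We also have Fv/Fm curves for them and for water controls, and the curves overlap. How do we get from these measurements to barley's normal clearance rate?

Start with what produces each signal. Strong light converts violaxanthin (V) through antheraxanthin (A) to zeaxanthin (Z), and zeaxanthin epoxidase reverses both steps. Z has lost two epoxide groups and A has lost one, so the de-epoxidation state is:

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

Its decline in dim light reports net epoxidation. Fv/Fm reports photosystem II efficiency, so overlapping curves do not establish equal clearance.

That matters because streptomycin can slow epoxidation even when Fv/Fm matches the controls. The epoxidase is nuclear-encoded, but it appears to be affected indirectly, perhaps by blocked repair. Your treated segments could therefore give too slow a rate. The normal rate must come from pigments in water controls, which leads to this procedure.

1. Infiltrate dark-adapted segments with water or 3 mM streptomycin for one hour.
2. Give 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then four hours at 10–20 µmol photons m⁻² s⁻¹. The enzyme needs light for full activity.
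3. Sample before exposure, at its end and throughout recovery. Read Fv/Fm after five dark minutes and freeze that tissue for HPLC.
4. Compare the DEPS curves. Equal peaks followed by a slower fall indicate reduced epoxidation. Use pilot variance to choose enough replicates to detect roughly ten percentage points.
5. Confirm uptake by checking that the drug prevents Fv/Fm recovery over 16 hours after eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C.
6. To test for direct inhibition, add streptomycin to thylakoids from preilluminated leaves and follow epoxidation. To test for degradation, immunoblot the epoxidase and D1 in total extracts against PsbS and the large Rubisco subunit.

Evidence for the mild-stress effect is limited, and the repair link is a hypothesis. Your paired curves will show whether barley responds this way.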